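Dear Mira,

A hasty reader would subtract the bacteria lost on bare plastic from those lost on plastic with a light-activated disinfectant coating. But rough, bare plastic removes many cells itself, probably by adhesion, whereas the coated surface removes few in darkness. The subtraction understates killing, because the blank has an action of its own that mimics the treatment and that the coated surface lacks.

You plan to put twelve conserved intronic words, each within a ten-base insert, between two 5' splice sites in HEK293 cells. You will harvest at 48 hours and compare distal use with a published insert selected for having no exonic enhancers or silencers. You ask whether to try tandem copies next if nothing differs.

Your published insert is the bare plastic: each candidate replaces it, yet has its effect deducted. Such an insert can hold an intronic element that suppresses the intron-proximal site, as most conserved elements do in this position. Twelve equally good suppressors would then look like twelve failures.

Before adding copies, examine the baseline. You cannot switch a sequence off as one would a lamp, so you need other sequences. Screen the control and its junctions against conserved intronic motifs as well as exonic ones. Then transfect six to nine unrelated, screened ten-base controls in triplicate, because some act without a recognisable motif. Exclude, and report, any that both matches a motif and shifts splicing as predicted. Compare your twelve with the average of the rest.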